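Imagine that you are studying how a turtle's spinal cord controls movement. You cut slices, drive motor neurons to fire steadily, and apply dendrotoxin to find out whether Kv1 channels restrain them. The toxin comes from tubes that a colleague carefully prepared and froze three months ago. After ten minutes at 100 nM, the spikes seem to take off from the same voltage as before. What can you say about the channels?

You can say very little yet, because two other things could give you that picture.

The more serious is that you never blocked them. Careful preparation and freezing do not guarantee that dendrotoxin stays potent. Once stock is more than about four weeks old, a negative result calls for a positive control or a repeat with newly dissolved toxin. The evidence for that interval is slim, so check for yourself. Put a rodent cerebellar slice in the same chamber, deliver the same batch, and watch for more spontaneous inhibitory currents in Purkinje cells. If nothing happens, start again with a new vial.

The other possibility is that you hid the effect. In cerebellar nuclear neurons, expect threshold to fall by only about 1.5 to 4 mV. Depolarization pushes threshold the opposite way by inactivating sodium channels. So silence fast synapses, adjust steady current until the voltage between spikes matches control, and average at least 50 spikes aligned on their peaks. Read both thresholds at 10 V/s, and then ask what your confidence interval excludes.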